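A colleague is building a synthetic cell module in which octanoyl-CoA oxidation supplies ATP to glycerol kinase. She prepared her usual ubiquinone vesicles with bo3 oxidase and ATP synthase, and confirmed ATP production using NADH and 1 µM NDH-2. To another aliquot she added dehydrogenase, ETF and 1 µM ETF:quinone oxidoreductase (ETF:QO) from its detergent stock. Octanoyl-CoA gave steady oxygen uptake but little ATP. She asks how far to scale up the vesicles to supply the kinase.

Rebuild the vesicles with ETF:QO included alongside ATP synthase and bo3 oxidase before the cholate is removed. Added afterwards, it transfers electrons but can impair ATP synthesis at roughly 0.5 µM and above, probably through proton leak. Neither her oxygen trace nor her success with NDH-2 excludes this, so scaling up could simply multiply leaky vesicles. She should confirm that the rebuilt batch retains NADH-driven ATP output, then measure its gramicidin-sensitive ATP rate on octanoyl-CoA per milligram of lipid. Dividing the kinase's demand by that rate estimates the lipid required.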